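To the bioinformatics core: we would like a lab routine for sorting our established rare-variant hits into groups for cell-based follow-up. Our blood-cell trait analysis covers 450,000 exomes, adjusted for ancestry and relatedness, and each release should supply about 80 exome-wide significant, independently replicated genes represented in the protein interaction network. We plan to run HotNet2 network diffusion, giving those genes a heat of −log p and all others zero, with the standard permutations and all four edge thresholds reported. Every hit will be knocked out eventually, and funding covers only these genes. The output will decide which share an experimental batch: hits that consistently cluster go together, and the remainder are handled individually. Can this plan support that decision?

What HotNet2 returns is sets of genes that can all reach one another through directed links carrying enough heat. A gene with zero heat sends none, so it cannot join such a set, and your clusters will contain only hits. That would defeat a search for new candidates, but you can fund only these genes and simply want them sorted. Diffusion still runs over the whole network, so two hits can be grouped through an unheated partner.

Could genes cluster without sharing a function? Very small p-values make some genes strong sources, and well-studied proteins have more recorded interactions. However, heat must also flow back, so one very hot gene cannot collect partners on its own strength, and requiring consistency across the four thresholds screens out marginal groupings. Some groups may still reflect network bias, but the cost is only that unrelated knockouts share a batch. False associations are a small concern given your adjustment and independent replication.

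Related genes could also fail to cluster because their interactions are unrecorded or their heat is modest. With about 80 hits, you may get many singletons and an unimpressive permutation result. That test concerns whether there are more clusters of a given size than expected by chance, which you do not need to establish for scheduling. Since the remaining genes are handled individually and every hit is eventually knocked out, a missed connection costs some efficiency but loses no gene.

Yes, the plan supports the batching decision. Run it as proposed, putting consistently clustered hits together and handling the rest individually.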